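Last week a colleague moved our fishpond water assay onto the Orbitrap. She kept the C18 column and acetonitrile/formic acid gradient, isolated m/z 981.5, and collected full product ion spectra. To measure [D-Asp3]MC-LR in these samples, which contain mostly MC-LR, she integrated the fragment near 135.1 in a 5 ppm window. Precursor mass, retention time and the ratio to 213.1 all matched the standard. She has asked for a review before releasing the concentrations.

The data need reprocessing, because accurate mass cannot distinguish compounds with the same formula. Samples dominated by MC-LR may contain dmAdda isomers, whose missing methyl comes from the Adda backbone. These can travel with [D-Asp3]MC-LR through C18 and yield the very same 135.1 and 213.1 ions. All her checks could therefore pass with the concentration too high.

The stored spectra should already hold what she needs. She should extract the accurate masses of the fragments near 539.3 and 375.2, recalibrate with the first as quantifier, and require the second as qualifier. Among the known isomers at issue, only the target produces both. She must also show that the peak is resolved from [Dha7]MC-LR, which shares 539.3 and runs close to MC-LR.

Next she should overlay 553.3, 361.2 and 585.3, each 14 Da from a target fragment. If they rise together beneath the peak, dmAdda isomers are indicated, although that assignment rests on fragmentation without authentic standards.

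The selective ions are weaker and need their own quantitation limits. Any value obtainable only from 135.1 should be released as summed isomers.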